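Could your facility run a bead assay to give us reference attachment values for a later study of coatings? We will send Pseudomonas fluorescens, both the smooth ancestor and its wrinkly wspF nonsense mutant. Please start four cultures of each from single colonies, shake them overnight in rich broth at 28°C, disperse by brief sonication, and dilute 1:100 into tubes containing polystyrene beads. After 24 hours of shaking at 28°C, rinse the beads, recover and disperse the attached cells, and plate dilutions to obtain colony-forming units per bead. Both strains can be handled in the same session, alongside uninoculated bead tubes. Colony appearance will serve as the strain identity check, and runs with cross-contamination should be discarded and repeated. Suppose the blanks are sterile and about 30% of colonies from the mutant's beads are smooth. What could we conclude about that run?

Sterile blanks would tell us that the medium and beads were clean, but they would not exclude transfer between inoculated tubes. With both strains handled together, the ancestor could have reached the mutant cultures, for example during sonication. A simple label swap fits badly, since most colonies are still wrinkly.

Does a smooth colony have to be the ancestor, though? Losing WspF leaves the Wsp pathway switched on, raising cyclic di-GMP and driving production of the matrix that wrinkles the colony. Exact reversal of the stop codon would be rare, but many second mutations that disable the pathway or matrix synthesis would make the mutant smooth again. Those cells escape a substantial cost, and in shaken broth they stay suspended while wrinkly cells clump and stick to the wall. Colony growth, the overnight culture, the transfer and another day of shaking all give them opportunities to arise or gain ground.

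Reaching 30% so quickly would take an early mutation or strong enrichment, particularly on beads, which should favour the wrinkly form. But smooth cells could lodge in their neighbours' matrix, and they disperse more readily, so plates can exaggerate their share. I therefore cannot dismiss either origin, and colony appearance cannot separate them.

The difference matters for your reference values. If the smooth cells descend from the mutant, repeating the run may simply produce them again. Keeping only the runs that look pure would then select unrepresentative cultures and hide an instability that could reappear in your coating study. Accepting the total count without comment would also mislead, because it describes a mixed population.

I would conclude only that the recovered population is mixed, and hold the run while we sequence the wspF site in several smooth colonies from each affected culture. The ancestral sequence would point strongly to contamination and justify a repeat. A retained nonsense mutation would identify descendants of your mutant, and we would keep the run and report both colony types separately.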